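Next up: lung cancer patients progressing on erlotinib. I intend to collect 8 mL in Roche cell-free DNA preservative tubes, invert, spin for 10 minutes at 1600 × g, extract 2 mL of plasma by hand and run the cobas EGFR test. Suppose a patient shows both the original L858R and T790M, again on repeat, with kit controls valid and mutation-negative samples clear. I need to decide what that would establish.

Your signal comes from allele-specific amplification and probe cleavage, so it responds to DNA carrying the mutant sequence, whichever cell released it. If the tumour had no T790M, you would expect L858R alone, or neither mutation if it shed little DNA.

Could something else supply the signal? T790M is a C-to-T change, so deamination or mispriming could occasionally mimic it. But the assay's cut-offs allow for that background, and a repeated call with clean negatives makes this or stray contamination unlikely. Leukocyte DNA left after your single spin would add wild-type sequence, which tends to hide a weak positive rather than create one.

Inherited T790M would also give a true, repeatable signal. It is rare, however, whereas acquired T790M accounts for roughly half or more of progression on erlotinib. I would test leukocyte DNA only if there were a strong family history, T790M before treatment, or an allele fraction near 50% on a quantitative assay.

You can therefore take this as a real T790M-positive result. L858R shows that DNA from the known cancer is reaching the plasma, and T790M in this setting indicates a resistant clone that is the likely cause of progression. That is enough to support switching to osimertinib without a confirmatory tissue biopsy, although it does not show that every lesion carries T790M or exclude an additional resistance mechanism.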